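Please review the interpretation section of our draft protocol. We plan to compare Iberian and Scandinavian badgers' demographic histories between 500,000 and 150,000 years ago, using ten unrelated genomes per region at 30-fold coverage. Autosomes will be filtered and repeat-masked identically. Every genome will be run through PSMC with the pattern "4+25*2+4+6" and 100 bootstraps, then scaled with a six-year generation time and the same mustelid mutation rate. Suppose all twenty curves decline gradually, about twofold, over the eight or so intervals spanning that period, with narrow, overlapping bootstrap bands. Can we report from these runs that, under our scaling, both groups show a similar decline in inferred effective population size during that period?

With six years per generation, the period lies about 25,000 to 83,000 generations back, where a single diploid genome normally carries ample coalescent information. The time pattern could impose features of its own, because tying the first four intervals together can produce a spurious recent peak and collapse. That distortion is abrupt and concentrated at the young end of the curve, however, whereas the supposed decline is gradual and spans about eight intervals.

Filtering and masking remove real heterozygous sites along with errors, and lost heterozygosity can shift a curve in both time and size. At 30-fold coverage, few heterozygotes should be missed, and masked sequence is ordinarily treated as missing, so it does not create false homozygous tracts. The retained sequence may mutate at a somewhat different rate from the genome average, but identical processing makes that a shared scaling effect. Likewise, a wrong mutation rate would rescale both axes, and a wrong generation time would move the dates, without changing the fold decline or the agreement between regions. The bootstraps omit this uncertainty, but the words "under our scaling" cover it.

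The model also converts every change in coalescence rate into a change in size, so population structure could produce a decline without any loss of animals. That would undermine a claim about abundance, but the proposed sentence concerns only inferred effective size. Finally, the two groups may well have shared one ancestral population during this period. Their agreement would then reflect the same history sampled twice, which is compatible with the wording, since it asserts no independent responses.

None of these risks threatens the statement as framed. The runs can proceed as planned and, given the supposed curves, would support reporting that both groups show a similar, roughly twofold decline in inferred effective population size under the stated scaling.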